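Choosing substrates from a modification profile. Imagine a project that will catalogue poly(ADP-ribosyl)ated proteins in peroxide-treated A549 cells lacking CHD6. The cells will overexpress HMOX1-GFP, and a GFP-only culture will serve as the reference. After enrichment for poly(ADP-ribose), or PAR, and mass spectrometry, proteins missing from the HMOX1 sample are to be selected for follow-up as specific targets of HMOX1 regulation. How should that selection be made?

Overexpressed HMOX1 lowers overall PAR in CHD6-deleted A549 cells. Proteins can therefore fall below detection together, without any being specifically regulated.

Measure this shift before enrichment. Incubate both cultures for 1 hour with 5 µM PARG inhibitor, with or without 1 mM peroxide, and blot whole lysates for PAR, GFP and a loading control. Confirm induction in the reference. If HMOX1 cells have much less PAR, treat missing proteins as unresolved. Build the catalogue from GFP-only cells, and shortlist only proteins measured in both samples whose change clearly departs from the overall decline.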